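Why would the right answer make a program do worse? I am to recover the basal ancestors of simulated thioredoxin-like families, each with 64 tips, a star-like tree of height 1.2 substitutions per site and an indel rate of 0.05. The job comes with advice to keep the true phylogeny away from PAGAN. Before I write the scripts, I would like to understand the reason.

The mechanism is unsettled, but the effect is clear. In families like mine, handing PAGAN or Clustal Omega the true phylogeny degrades the ancestors near the root and improves nearly all the rest. PRANK gains from that same tree throughout, by about ten percentage points near the root.

I can see how the tree gets a say. It fixes the order in which sequences are merged, and the reconstruction then takes every column as homologous. That doesn't tell me why the correct order should hurt. Nor can I blame a wrong tree or substitution model downstream, since the loss persists when reconstruction uses the true topology, branch lengths and model.

Fortunately, I can choose settings without an explanation. MAFFT L-INS-i and E-INS-i beat both phylogeny-aware aligners on the deepest nodes, and my proteins have one domain, which points to L-INS-i. I'll take my basal ancestors from its unedited alignment using FastML. In the comparison scripts, PRANK will receive the tree and PAGAN will run without it.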